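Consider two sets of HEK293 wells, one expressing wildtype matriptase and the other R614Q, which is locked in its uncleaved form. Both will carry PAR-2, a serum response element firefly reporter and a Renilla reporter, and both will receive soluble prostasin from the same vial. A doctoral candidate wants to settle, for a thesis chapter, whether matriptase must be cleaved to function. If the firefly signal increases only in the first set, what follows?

Begin with where the light comes from. Firefly output, divided by Renilla to correct for transfection, reports signaling downstream of PAR-2. A rise that depends on matriptase needs both a capable enzyme and conditions in which that form of the enzyme can work. A flat reading can arise from the absence of either.

The wildtype wells seem to vouch for the conditions. However, wildtype can be cleaved, so they show only that the vial stimulates a cleavable enzyme. Nor does the mutation guarantee an incapable enzyme, since R614Q retains its catalytic residues. Both explanations survive.

To separate them, keep the mutant and change how it meets its partner. In HEK293 cells this changes the answer: R614Q, silent with soluble prostasin, signals when active, membrane-anchored prostasin and HAI-1 are coexpressed. Anchorage may be what matters, or sustained supply may be. Coexpression provides both, and the design follows from there.

First, put all the components in the cells. For one well of a 24-well plate, that means 100 ng each of plasmids for full-length active prostasin, matriptase, HAI-1 and PAR-2, with 50 ng of the firefly reporter and 20 ng of Renilla.

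Second, because HAI-1 is an inhibitor and affects the readout, use the same amount in every well.

Third, because two proteases are now overexpressed, show that the signal needs the activity of each. Include either protease alone, catalytically dead S805A matriptase and inactive S238A prostasin, all of which give roughly background readings.

Fourth, isolate the effect of delivery. Run soluble and cotransfected prostasin on one plate, and divide each normalized reading by that of matching wells without matriptase. Induction of R614Q only with cotransfection identifies the soluble result as a false negative.

Since induction is modest and HAI-1 inhibits cleaved matriptase, equal mutant and wildtype signals need not mean equal activity. The chapter should therefore ask whether the zymogen can signal at all, and take its answer from the cotransfected wells.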